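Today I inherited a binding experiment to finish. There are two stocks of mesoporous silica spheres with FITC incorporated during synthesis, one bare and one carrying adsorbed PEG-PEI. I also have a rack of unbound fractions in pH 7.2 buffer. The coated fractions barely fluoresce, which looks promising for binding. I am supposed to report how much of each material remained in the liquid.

I can't equate faint with scarce yet. I'd have guessed that a cationic layer brightens fluorescein, but this one can leave only a fifth to a twentieth of the signal. That estimate is thinly supported, so I'll compare blank-subtracted stock readings at matched silica concentration and gain.

For amounts, I need all the dye in the same environment. I'll dilute each dosing stock in assay buffer as its own standard series, then rock everything overnight in 1 M NaOH to dissolve the particles. After reading at 490/520 nm, I'll divide each blank-corrected signal by its formulation's slope.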